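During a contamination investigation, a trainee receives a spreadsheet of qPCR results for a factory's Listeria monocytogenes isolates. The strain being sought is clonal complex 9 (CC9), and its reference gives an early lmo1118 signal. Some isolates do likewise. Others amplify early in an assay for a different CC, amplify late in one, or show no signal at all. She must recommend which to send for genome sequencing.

Question 1. How do these patterns arise?

Each assay detects a short marker that usually accompanies its CC. Early signals indicate that marker, while late ones can come from the wrong CC. Silence can mean an untested CC, another species, failed PCR or gene loss. In particular, lmo1118 can disappear from some members of a clone while the reference retains it.

Question 2. Which rows may she eliminate?

She may eliminate only those firmly placed in another CC, since keeping just lmo1118 positives could sacrifice matches. She should run known positives and negatives with similar DNA input and end each acceptance window just after the early true-positive cycles. Late and silent isolates are then species-checked and sequenced, alongside CC9 positives from different times and places. Whole-genome distance identifies the strain.

Question 3. How can she tell how much the marker missed?

Frequent loss is established in only one clone, so she needs a local estimate. She multiplies the unassigned count by the CC9 fraction among those sequenced, then divides that product by itself plus the marker-positive count.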